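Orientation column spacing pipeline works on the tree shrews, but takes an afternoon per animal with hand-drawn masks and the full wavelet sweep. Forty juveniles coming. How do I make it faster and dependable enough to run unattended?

I'd automate the masks and shrink the sweep, after timing one animal to see which costs more.

Build the mask from trial reliability. Compute complex orientation maps from odd and even trials, threshold their local correlation (start around 0.5), exclude large vessels using the reference image, and keep the largest connected region. This travels between animals better than an amplitude threshold, though weak juvenile maps will yield smaller masks, so log the area.

Downsample to about 15 pixels per column spacing, convolve by FFT, and reuse the filter bank. Try 8 to 12 scales spanning roughly 0.3 to 1.0 mm and 8 to 12 orientations, interpolating the peak across scales. Correct for mask coverage so that edges don't bias the estimate.

Validate on five or six finished animals, including the ugliest, changing the mask and sweep separately. Aim for agreement within 2 to 3%, check the first few juveniles by hand, then freeze the settings. If automatic masks disappoint, draw them all in one sitting and batch the rest.

Run each animal as an independent, restartable job with its own pixel calibration. Flag small masks, peaks at the sweep limits, and split halves differing by over 5%. Have each job save one image showing the map, mask and local spacing, so you can review all forty over coffee.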